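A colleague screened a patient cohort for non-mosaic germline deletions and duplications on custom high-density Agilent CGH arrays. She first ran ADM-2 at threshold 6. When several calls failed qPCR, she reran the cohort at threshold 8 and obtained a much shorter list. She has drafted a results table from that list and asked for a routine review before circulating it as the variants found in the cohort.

Calls like these arise when neighbouring probes shift together, earning a score of roughly |mean log2 ratio| × √(probe count) / noise. Length can therefore substitute for depth. A long, faint artifact may clear 8 while a real three-probe variant barely clears 6. Her shorter table could lack half the true variants and still contain false ones.

She should return to threshold 6, with centralization and GC correction on and Fuzzy Zero off, and keep intervals of two or more probes whose absolute mean exceeds 0.3. The decisive step is then to require a third of the probes to reach +0.5 for gains or −0.8 for losses, with two required in a three-probe call. Faint artifacts seldom get so close to a full single-copy change.

She and a second reader should inspect every profile, including uncalled targets, and confirm reportable findings independently. The cutoffs have had little independent testing, so she should count how many of her confirmed and refuted calls they retain. They are unsuitable for mosaic or tumour samples.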